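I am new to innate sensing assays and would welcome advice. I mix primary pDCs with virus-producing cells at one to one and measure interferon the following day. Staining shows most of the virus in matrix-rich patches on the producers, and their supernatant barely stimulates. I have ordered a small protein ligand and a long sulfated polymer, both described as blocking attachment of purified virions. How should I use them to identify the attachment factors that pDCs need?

Those patches change what your reagents can tell you. Embedded virus may escape either competitor, so a flat result would not exclude its target. The polymer could also fasten matrix to pDCs and raise interferon. For heparin with intact HTLV-1-infected cells, an increase is my prediction, though on narrow evidence. For other pairings, let the experiment decide.

First, look up when each reagent was added in the work you are relying on, since exposure during matrix extraction may act differently from exposure afterward. Then titrate both within each donor, using one producer line. Alongside interferon at 20–24 hours, image contacts at 4–5 hours and express conjugates as a fraction of conjugates plus all unpaired cells.

Include a soluble TLR7 agonist with each reagent, and an inhibitor known to work in co-culture, such as the envelope's receptor-binding domain for HTLV-1. Extra pairs and interferon without a shifted agonist response point to adhesion. Test matrix isolated without polymer to see whether the increase requires cell pairing. Assay transmission independently, because it can stay level while sensing rises.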